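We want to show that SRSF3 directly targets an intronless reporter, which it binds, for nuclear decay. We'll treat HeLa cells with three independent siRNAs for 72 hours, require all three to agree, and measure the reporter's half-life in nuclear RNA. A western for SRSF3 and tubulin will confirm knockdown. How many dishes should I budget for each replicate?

Off-target silencing is the usual worry, but requiring three siRNAs to agree covers that. What affects your budget is that you remove a whole protein to test one of its jobs. Proteins sustain one another, so a single loss can disable several functions, and the intended one gets all the credit. Channel physiologists face this when a mutation meant to remove a drug's binding site also shifts gating, so that the lost drug response may have nothing to do with binding.

Your intended loss is recognition of the reporter. If the decay machinery declines too, the longer half-life will overstate direct targeting, however often you replicate it.

In HeLa cells, SRSF3 knockdown does lower RBM7, ZCCHC8 and MTR4, which form the exosome adaptor NEXT, so even a bound RNA may be stabilized indirectly. Budget five conditions: control, your three siRNAs, and RRP40 knockdown as a positive control for failed decay. Each needs a dish per time point and one for protein. Add the three NEXT subunits and RRP40 to your western, and assay a promoter upstream transcript, a known NEXT substrate. If the subunits fall, report stabilization as showing that SRSF3 promotes turnover, directly or indirectly.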